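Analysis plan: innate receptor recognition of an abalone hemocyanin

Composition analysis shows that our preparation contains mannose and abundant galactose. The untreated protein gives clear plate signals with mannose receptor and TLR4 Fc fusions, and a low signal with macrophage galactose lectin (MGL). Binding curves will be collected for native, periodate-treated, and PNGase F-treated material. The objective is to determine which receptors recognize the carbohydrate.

Predictions will be made separately for each receptor. Both treatments should weaken mannose receptor and TLR4 binding. MGL binding is predicted to increase with oxidation and remain similar after digestion. The rationale is that 3-substituted galactose and GalNAc have no vicinal diol to cleave and may become accessible as outer sugars are damaged. Support for this mechanism is limited, so tests will be two-sided and periodate will be titrated.

Oxidized wells will not be subtracted as background, since that would turn a real gain into negative "specific binding." Each effect will be calculated as treated signal minus matched mock signal, after correction with uncoated wells. The digestion mock will undergo the same dissociation steps without enzyme.

A gain will be attributed to carbohydrate if it survives aldehyde reduction, is inhibited by EDTA and competing sugar, is not shared across the other Fc fusions, and is absent on an oxidized nonbinding glycoprotein. Labeled lectins will identify sugars remaining on the coated protein.

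Both modifications will be reported as partial, and residual binding will not be classified as glycan-independent.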